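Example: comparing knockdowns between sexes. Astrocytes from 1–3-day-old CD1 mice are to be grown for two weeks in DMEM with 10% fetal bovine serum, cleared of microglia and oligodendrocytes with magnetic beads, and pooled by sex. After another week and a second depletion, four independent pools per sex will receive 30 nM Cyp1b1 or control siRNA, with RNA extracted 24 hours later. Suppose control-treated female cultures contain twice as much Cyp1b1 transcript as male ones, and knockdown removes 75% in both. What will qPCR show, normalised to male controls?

Let's start with what the instrument sees. Fluorescence tracks amplified DNA, so we are counting templates that span our Cyp1b1 amplicon, relative to a reference transcript. We set male controls to 1, put female controls at 2, and keep a quarter of each after knockdown.

What else could supply that template? Genomic DNA or lingering fragments of cleaved message could make knockdown look weaker. Background equal to a tenth of the male control signal would move our apparent male knockdown from 75% to about 68%. But cleaved messages are generally degraded quickly, and DNase treatment with intron-spanning primers should leave much less genomic background than that. A control without reverse transcriptase checks for the DNA.

Could something give or hide the sex difference? Residual microglia or oligodendrocytes would have to contribute substantial RNA, and do so unequally between sexes, which is unlikely after two depletions. Our reference transcript would need a twofold sex bias to erase the difference, and nothing here suggests that.

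Now let's imagine the effects were absent. With no knockdown, each treated group would match its own control, giving 1 in males and 2 in females. With no sex difference, both controls would read 1 and both knockdowns 0.25. We could readily distinguish either outcome from the one proposed, and 24 hours is a reasonable time to measure transcript loss.

So we expect about 1.0 for male controls, 0.25 for male knockdown, 2.0 for female controls and 0.5 for female knockdown. With efficient amplification, female controls cross threshold about one cycle before male controls, and knockdown delays each by about two cycles. Females lose more transcript in absolute terms, but the fractional knockdown is identical and the twofold sex difference remains.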